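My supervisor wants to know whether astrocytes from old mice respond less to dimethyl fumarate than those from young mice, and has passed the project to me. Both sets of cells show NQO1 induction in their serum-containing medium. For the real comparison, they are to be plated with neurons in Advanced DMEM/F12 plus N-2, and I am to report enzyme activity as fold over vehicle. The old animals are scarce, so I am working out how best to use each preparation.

An age difference in induction can only show if the cells have room to respond. In human astrocytes, this kind of medium can lift resting Nrf2 activity even without neurons, cAMP or GDNF, and Keap1-directed drugs can then do nothing in co-culture. If mouse cells behave likewise, both ages will sit near 1-fold however many animals I use. The human evidence is sparse and may not transfer, so I will run a pilot.

Spare astrocytes will go alone into serum medium, the planned medium and Neurobasal/B-27, at the final density and for the final duration. Each gets vehicle or 40 µM dimethyl fumarate for roughly 30 hours. After checking assay linearity, I will express every vehicle reading relative to serum-medium vehicle, and every treated reading relative to its own vehicle.

If the first ratio is high and the second is about 1, I will verify Nrf2 dependence with targeting and control siRNAs and try Neurobasal/B-27 before touching supplements. I will fix animal numbers only after seeing a low baseline, well-differentiated neurons and clear induction in co-culture.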